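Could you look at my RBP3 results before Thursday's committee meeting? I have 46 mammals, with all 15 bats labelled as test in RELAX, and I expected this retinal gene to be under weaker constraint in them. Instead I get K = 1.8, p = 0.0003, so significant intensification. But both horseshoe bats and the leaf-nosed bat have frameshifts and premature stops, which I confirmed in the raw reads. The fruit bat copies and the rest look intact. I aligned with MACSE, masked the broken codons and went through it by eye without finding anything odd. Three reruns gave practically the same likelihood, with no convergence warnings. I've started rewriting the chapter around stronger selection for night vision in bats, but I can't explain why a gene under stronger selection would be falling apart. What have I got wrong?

Most likely you have pooled bats under different selective regimes, and one K cannot describe them. One lineage can drive a significant K above 1 while another is relaxed. Your confirmed disruptions are good evidence of gene loss in the horseshoe and leaf-nosed bats, so pause the rewrite.

RELAX raises each reference omega class to the power K, so K above 1 pushes low omegas down and omegas above 1 up. Conserved sites in twelve intact copies, plus excess amino acid changes in three pseudogenes, can therefore look like intensification. Masking broken codons leaves the surrounding decay in place, and matching reruns only show that the fit is stable. It is also possible that some intact bats really are under stronger selection and dominate the result.

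Two steps should separate these explanations. First, test the twelve intact bats against the other mammals, with the three pseudogenes removed. Second, test each major subclade, including its internal branches, against the same reference: horseshoe plus leaf-nosed bats, fruit bats, and the rest if they form a clade. Intact groups need their own tests because relaxation can precede loss. Leave the other bats unclassified or prune them, and correct for multiple tests. Specify the reference explicitly, since HyPhy can otherwise put every remaining branch in it.

If intensification disappears in the first run, with K falling towards 1, pooling was the likely cause. If it persists, inspect the omega classes and drop bat clades in turn to see whether one drives it. Even then, linking it to night vision needs further evidence. In the disrupted group I would expect K below 1, though three sequences may not give significance. A codeml branch model with separate omegas for disrupted bats, intact bats and other mammals is a simple fallback, and lets you test the disrupted group against omega = 1.

Check whether the three share any inactivating mutation, too. The families are close relatives, so a shared lesion suggests one ancestral loss, while different lesions leave independent losses possible. Try their common stem both in and out of the test set.

For Thursday, show the lesions on the tree beside the split results, and frame the chapter around lineage-specific loss of RBP3. If the subclades disagree in direction, report each K and make no claim about bats as a whole.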